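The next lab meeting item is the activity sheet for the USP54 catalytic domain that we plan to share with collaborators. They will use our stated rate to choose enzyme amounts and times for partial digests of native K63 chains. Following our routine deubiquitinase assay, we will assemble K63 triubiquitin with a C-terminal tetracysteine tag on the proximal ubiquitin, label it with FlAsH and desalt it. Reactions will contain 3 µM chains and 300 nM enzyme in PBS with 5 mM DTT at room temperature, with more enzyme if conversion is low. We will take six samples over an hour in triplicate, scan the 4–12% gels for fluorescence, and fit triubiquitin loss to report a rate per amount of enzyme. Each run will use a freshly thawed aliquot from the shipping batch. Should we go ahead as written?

Our collaborators will apply this number to native chains, so we need it to describe the enzyme without our labeling chemistry. Fresh aliquots from the shipping batch take care of batch differences and repeated thawing. K63 is the right linkage, and six points in triplicate should support a fit. Triubiquitin also offers more binding contacts than diubiquitin, although our rate will be specific to that length.

Could the tag obstruct cleavage? It sits on the proximal C terminus, away from the K63 linkages, so that seems a modest risk. The reagent is harder to dismiss. FlAsH is an arsenical that binds closely spaced thiols, and our routine assay depends on the enzyme being indifferent to it. USP54 has a catalytic cysteine and cysteine-rich zinc-binding sites within its catalytic domain. Residual FlAsH, or the ethanedithiol that accompanies it, could disturb those sites even if our other deubiquitinases tolerate it.

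Desalting and 5 mM DTT both help, but do they settle it? We have 3 µM chains against 0.3 µM enzyme, so 10% carryover would give 0.1 × 3 = 0.3 µM reagent, one per enzyme. Desalting may leave loosely bound dye, and DTT may not outcompete a cysteine cluster. We don't know that inhibition occurs, but we can't exclude it.

Nor would we necessarily notice. Triplicates would share the bias, and adding enzyme when conversion is low could simply soak up an inhibitor and give convincing curves. We would then understate the activity, and our collaborators could overshoot their partial digests.

Do we need fluorescence at all? Triubiquitin is about 26 kDa, so a 10 µL sample contains 3 µM × 10 µL = 30 pmol, and 30 pmol × 26 ng/pmol = 780 ng. That is enough to follow by Coomassie.

So we should change the substrate before going ahead. Let's run the same time course on untagged, unlabeled K63 triubiquitin, quantify it by Coomassie within the linear range, and put that rate on the sheet with its conditions. We can be fairly confident it will transfer to comparable native digests. We might well see faster cleavage than with FlAsH, but the sheet will hold whether or not that suspicion is right.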